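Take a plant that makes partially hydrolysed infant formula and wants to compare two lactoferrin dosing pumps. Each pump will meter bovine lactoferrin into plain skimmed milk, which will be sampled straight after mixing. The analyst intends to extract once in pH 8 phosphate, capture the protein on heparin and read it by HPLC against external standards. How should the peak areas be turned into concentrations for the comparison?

A peak arises from the lactoferrin that leaves the sample, binds to heparin and reaches the eluate. Let the sample contain X mg/g, let its mass be m grams, and let R be the fraction surviving preparation.

Loading 5 mL of a 25 mL extract takes one fifth of it. Eluting in 5 mL then gives a concentration, in mg/mL, of

c = R × X × m / 25.

External standards convert peak area to c, but they skip preparation and reveal nothing about R. The usual calculation therefore needs R to be near one.

That fails in some partially hydrolysed formulas, where one plain extraction misses about half the added lactoferrin. Labs differ on those products, which is why their recovery needs checking. Here, however, the pumps discharge into plain skimmed milk. No hydrolysed formula enters the sample, and a single extraction works well for milk.

Taking R as one gives X = 25c/m. Extract once as planned, and compare the pumps using 2500c/m, in mg/100 g.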